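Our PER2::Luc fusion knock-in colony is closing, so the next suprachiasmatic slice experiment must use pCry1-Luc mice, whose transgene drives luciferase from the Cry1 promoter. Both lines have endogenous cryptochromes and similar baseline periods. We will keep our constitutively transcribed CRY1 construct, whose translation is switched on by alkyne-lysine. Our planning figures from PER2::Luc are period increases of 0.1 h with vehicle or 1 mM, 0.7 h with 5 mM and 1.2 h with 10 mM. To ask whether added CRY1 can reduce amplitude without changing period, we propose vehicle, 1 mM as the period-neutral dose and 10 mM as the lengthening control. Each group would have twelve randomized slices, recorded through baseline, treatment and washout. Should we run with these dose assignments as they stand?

The construct and the amino acid are staying the same, so a given dose should make about as much CRY1 as before. Transcription is constitutive, so the added protein shouldn't repress its own supply, and both lines have endogenous cryptochromes, so you aren't moving from supplementing a clock to rescuing one.

Is it the same clock receiving that protein, though? The pCry1-Luc transgene reports transcription and leaves PER2 native. The knock-in attaches about 60 kDa of luciferase to PER2 itself, and PER2 binds CRY1 and helps bring it into the nucleus and the repressor complex. If the fusion changes PER2 stability or abundance, it can change how much extra CRY1 the clock accommodates. Similar baseline periods don't settle that, because two oscillators can run at the same speed and respond differently to a push. So your figures were measured with a modified version of CRY1's own partner.

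How much margin do we have? Subtracting vehicle gives 0.6 h at 5 mM and 1.1 h at 10 mM, or about 0.12 h per mM. An effect that small could easily have gone unseen at 1 mM, so there needn't be a true threshold. If native PER2 made slices three times as sensitive, your neutral dose would add about 0.35 h. Assuming a slice-to-slice standard deviation of 0.3 h, twelve per group gives an uncertainty near ±0.25 h, so you could finish with a detectable lengthening and no period-neutral group. The sensitivity could also shift the other way, leaving 1 mM inactive.

The 10 mM arm worries me less, since it only has to lengthen period. Vehicle and washout help separate an amplitude effect from ordinary damping, but they can't replace a missing dose, and your whole question rests on that dose.

I wouldn't fix the assignments yet. Run a short titration in pCry1-Luc slices with vehicle and 0.1, 0.3, 1, 3 and 10 mM, then use the highest dose that stays within a predefined period margin as the neutral arm of your twelve-slice design.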